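Dear student,

The long inner tail of the A2A adenosine receptor looks an ideal place for a bulky purification tag. Yet the tagged receptor needs far more agonist to signal, probably because the tag obstructs its G protein partner, while antagonist binding stays normal. An apparently roomy site and one passed test can conceal a badly altered molecule. Now to your proposal.

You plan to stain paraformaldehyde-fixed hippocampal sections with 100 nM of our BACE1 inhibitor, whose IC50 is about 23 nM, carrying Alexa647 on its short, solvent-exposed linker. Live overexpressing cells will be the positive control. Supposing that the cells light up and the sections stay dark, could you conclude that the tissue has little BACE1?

Your exposed linker is that roomy tail, your dye is the tag, and your live cells are the reassuring test. The dye rivals the inhibitor in size and becomes part of the ligand, possibly changing its surface contacts. Expect an IC50 near 300 nM, and dark sections even where BACE1 is plentiful.

The receptor is rescued by moving its tag, but your remedy is to swap the dye, putting binding ahead of low autofluorescence. The rhodamines Alexa488 and Alexa568 give over a hundred times the potency and work after fixation. Make the Alexa488 probe, assay it beside the parent, and check that 2 µM unlabelled inhibitor, added first, abolishes its staining in your sections.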